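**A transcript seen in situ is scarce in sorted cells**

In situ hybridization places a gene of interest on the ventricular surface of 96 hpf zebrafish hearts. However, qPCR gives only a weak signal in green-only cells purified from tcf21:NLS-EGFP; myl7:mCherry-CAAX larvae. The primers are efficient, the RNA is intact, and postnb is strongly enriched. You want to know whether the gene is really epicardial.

Do not rule the gene out from this sample. Requiring cells to be mCherry-negative removes a dimly red portion of the ventricular epicardium. What remains is probably rich in outflow tract cells, which would dilute a ventricular transcript. Both regions express postnb, so that control cannot detect the problem.

Start at the confocal microscope. In undissociated 96 hpf hearts, find the EGFP-positive nuclei and inspect each cell, one optical slice at a time, for faint mCherry distinct from the adjacent myocardium. Record its region. If this confirms double-positive epicardium, repeat the sort with single-color controls and collect live singlets into three tubes: green-only, green with dim red, and red-only.

Measure your gene, postnb and a sarcomeric transcript in all three. Enrichment of your gene in the dim red fraction, with high postnb and little sarcomeric RNA compared with the red-only cells, supports epicardial expression.

Report the earlier sample as only partly representing the ventricle. Its exact makeup is an inference, which your regional counts can help test.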